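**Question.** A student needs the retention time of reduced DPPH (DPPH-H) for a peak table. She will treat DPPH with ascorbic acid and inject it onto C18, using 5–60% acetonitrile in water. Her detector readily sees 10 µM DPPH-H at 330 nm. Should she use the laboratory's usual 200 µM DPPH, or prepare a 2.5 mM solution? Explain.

**Model answer.** A reactive compound is entering a procedure that could transform it, and products of a method can be confused with those of the experiment. Strong acid fixation can likewise create false signal in strand-specific chromosome staining, probably by damaging DNA.

Water-rich gradients do reduce DPPH, inflating apparent scavenging. Measuring inhibition therefore requires a concentration at which the radical/DPPH-H ratio has levelled off, with 2.5 mM as a starting point.

However, the conversion misleads only when the amount or origin of either form matters. She wants a peak's position. Any leftover radical reduced during the run just adds more of the compound she is locating. She should use the usual 200 µM and record the DPPH-H retention time at 330 nm.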